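Dear colleague,

Microbiologists get editing plasmids into bacteria by mating them with donor cells. Piling on donors can yield fewer edited cells, because recipients are mated repeatedly and die unless the incoming DNA carries a gene that limits further mating. A delivery agent can thus defeat its purpose by sheer numbers.

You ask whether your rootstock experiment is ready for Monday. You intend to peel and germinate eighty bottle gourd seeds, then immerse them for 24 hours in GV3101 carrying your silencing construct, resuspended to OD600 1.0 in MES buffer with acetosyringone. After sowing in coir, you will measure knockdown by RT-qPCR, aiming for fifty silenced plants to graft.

I would change one thing, because you have many carriers in long contact with a delicate recipient. Past some point, added carriers cost the recipient more than they deliver. Your seeds are the recipients, and I expect you to fall far short of fifty and suspect your insert. Unlike the mating problem, this one has no proven mechanism or protective gene, so work on the numbers.

OD600 1.0 belongs to leaf infiltration. In a day-long bottle gourd soak, it gives about a quarter of the success of 0.4, on the little evidence available. Make each 100 mL from 40 mL of your suspension and 60 mL of buffer, match your controls to it, and soak as planned, with no vacuum or cysteine.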